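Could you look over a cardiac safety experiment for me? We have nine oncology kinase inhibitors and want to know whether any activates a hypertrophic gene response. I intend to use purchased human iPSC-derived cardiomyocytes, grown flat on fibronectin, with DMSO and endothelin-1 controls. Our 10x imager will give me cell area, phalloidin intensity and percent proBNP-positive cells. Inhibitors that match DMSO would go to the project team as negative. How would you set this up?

I would base the negative calls on qPCR for NPPA and NPPB. Imaging like yours can overlook a rise of about two- to fivefold in these transcripts while responding well to endothelin-1. That is known for protein kinase C modulators in a single human line on gelatin. It is not established for your inhibitors, supplier or coating, but a safety assessment should allow for it.

1. Order lots that come from independent differentiations, ideally about four. These are your replicates.
2. Put roughly 500,000 cells in each well of a 12-well plate. Do not assume that smaller wells will perform as well.
3. Dose for 24 hours with each inhibitor, DMSO, 100 nM endothelin-1 or 10 nM bryostatin-1. The last supplies the moderate control that your design lacks.
4. Assay both genes, as an inhibitor might register on just one. Subtract the mean Ct of ACTB and 18S from each target Ct to get ΔCt. Within each lot, the log2 fold change is the DMSO ΔCt minus the treated ΔCt.
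5. Calculate the mean and confidence interval across lots, then convert back to fold changes. I would require both upper limits to be under 1.5-fold for a negative. That cutoff is a first suggestion and has not been validated.
6. Image sister wells of the three controls on your normal schedule. Should qPCR fail to detect either stimulus, sort out the cells and reagents before going further. Should bryostatin-1 appear only by qPCR, stop using the imager to sort compounds. If an image measurement consistently picks up both, let it prioritize samples, remembering that weaker responses or other mechanisms may still slip past.

A reproducible change in the images is enough to flag an inhibitor for follow-up. Send the team a negative only when both transcripts support it.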